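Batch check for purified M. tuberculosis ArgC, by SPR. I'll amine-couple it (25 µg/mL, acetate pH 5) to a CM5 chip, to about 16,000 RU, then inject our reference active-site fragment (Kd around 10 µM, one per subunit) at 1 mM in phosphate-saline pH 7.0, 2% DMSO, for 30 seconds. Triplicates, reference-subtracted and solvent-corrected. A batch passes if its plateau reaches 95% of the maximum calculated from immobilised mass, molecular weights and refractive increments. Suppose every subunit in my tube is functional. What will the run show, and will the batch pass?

Expect a fast, reproducible binding plateau below the calculated maximum. The batch will very probably fail, even though it is fully functional in the tube.

At 1 mM and a Kd of 10 µM, available sites are about 99% occupied, and 30 seconds should be ample for a fragment to equilibrate. Passing therefore requires about 96% of immobilised subunits to remain able to bind. As a rough example, a 200 Da fragment and 37 kDa subunit give a maximum of 86 RU before refractive increment correction, leaving only about 4 RU of allowance.

Could coupling cost more than 4% of the sites? Very easily. It attaches protein through whichever amines react, so some active sites may be obstructed, modified or distorted. Exposure to pH 5 and crowding at 16,000 RU can add to the loss. Flexible dextran and a small analyte help with access, but losses of tens of percent are ordinary, and every disabled subunit still counts towards immobilised mass. The exact shortfall cannot be predicted. Triplicates, reference subtraction and solvent correction will not remove it, and any nonspecific binding at 1 mM would only disguise it.

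Replace the absolute 95% criterion with a comparison of binding per immobilised RU against a known good batch, coupled identically to a similar density. For an absolute active fraction, titrate the sites in solution, for example by ITC at an accurately known protein concentration well above the Kd.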